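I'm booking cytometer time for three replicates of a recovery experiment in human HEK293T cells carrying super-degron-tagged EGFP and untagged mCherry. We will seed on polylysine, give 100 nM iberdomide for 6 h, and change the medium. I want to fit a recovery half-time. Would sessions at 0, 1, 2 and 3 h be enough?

That schedule watches the start of a reversal and assumes the rest. When a treatment is much stronger than necessary, an initial rebound need not last, possibly because residual compound continues to act inside cells.

In mouse lines, this reporter climbs at 3 h after removal of 100 nM or more, then drops by 6 h, reportedly even with a second wash. Human cells can be 10–100 times more sensitive, so I would suspect the same in yours, although it needs checking. All your sessions would precede the drop, and three replicates could agree on a half-time for a recovery that never holds.

Book a dose pilot first, because dose determines whether washout succeeds in the mouse lines. There, 10 nM depletes nearly as quickly and gives a lasting return to about 70%. For your cells, try 0.1, 0.3, 1, 3 and 10 nM, with identically washed vehicle wells, reading at 0, 3, 6 and 24 h. Choose the lowest that depletes adequately without slipping after 3 h. Then book the replicates with your early sessions plus 6 and 24 h.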